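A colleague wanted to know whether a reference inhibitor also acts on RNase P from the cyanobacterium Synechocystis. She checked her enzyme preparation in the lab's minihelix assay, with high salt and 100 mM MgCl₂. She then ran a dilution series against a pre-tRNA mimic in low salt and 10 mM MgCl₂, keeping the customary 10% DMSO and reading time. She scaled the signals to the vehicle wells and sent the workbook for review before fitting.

The fit should wait, because the plate has no reaction without DMSO. Matching the vehicle makes the wells comparable, but it labels the control as fully active however much the solvent has slowed it. Here substantial slowing is likely. The high-magnesium, high-salt minihelix reaction can put up with around 30% DMSO, while the more native reaction can begin to suffer above about 2%. Her percentages may rest on very little cleavage.

Those figures may not hold exactly for her enzyme. She should run the mimic in the low-salt buffer at 0, 0.5, 1, 2, 5 and 10% DMSO and calculate each initial rate as a fraction of the first. If the fraction remains near one at 10%, her solvent can stay.

Otherwise, she should concentrate the stock enough to get within the tolerated range, or dissolve new powder in PEG 200. A final 10% PEG 200 is a reasonable starting point, subject to its own titration and a solubility check. The repeat needs solvent-free wells, a reading time within the new linear phase and a denaturing gel to confirm the products.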